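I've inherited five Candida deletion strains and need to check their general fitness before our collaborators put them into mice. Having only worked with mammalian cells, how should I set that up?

Compare each mutant with its exact parent using growth curves, spot tests and microscopy, which takes about two weeks. First confirm the species, deletions and markers, since auxotrophies, especially involving URA3 in C. albicans, can alter virulence themselves.

- Streak frozen stocks onto YPD agar for two days at 30°C, then grow single colonies overnight in 5 ml YPD at 200 rpm. No CO2 is needed. Freeze backups in 20% glycerol.

- Dilute to OD600 0.05 in YPD and minimal medium, and follow growth at 30, 37 and 38°C for 24 hours, ideally in a shaking plate reader. Compare doubling time, lag and final density with the parent at each temperature on three separate days. Healthy mice approach 38°C every night, and a mutant that grows normally at 37°C can fail a degree higher.

- Spot 3 µl of tenfold dilutions, starting at OD 1, onto YPD at 30, 36, 37, 38 and 39°C, and onto plates with 1 M NaCl or about 100 µg/ml Congo red. Check temperatures with a calibrated probe, aiming for ±0.2°C. Photograph after two days.

- Inspect cells for clumping and odd shapes. For C. albicans, check hyphae after two to three hours in 10% serum at 37°C.

Flag reproducible growth differences above roughly 10% to your collaborators, ideally checking that a complemented strain corrects them. Send CFU per OD for each strain too, so doses match.

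Work under your local containment rules, usually BSL-2, and keep Candida out of your tissue culture hood and incubator.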